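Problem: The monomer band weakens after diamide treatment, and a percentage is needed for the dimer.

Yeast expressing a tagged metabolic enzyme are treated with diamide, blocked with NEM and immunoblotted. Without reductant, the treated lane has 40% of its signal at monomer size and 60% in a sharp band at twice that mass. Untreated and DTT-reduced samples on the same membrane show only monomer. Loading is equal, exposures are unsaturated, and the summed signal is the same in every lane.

Diagnosis: A hasty verdict that this blot cannot be quantified would throw away a usable measurement. Non-reducing blots mislead when oxidation hides monomer from the antibody. The monomer then loses far more signal than the upper bands gain, and the lane total falls below that of the reduced sample. Such cases need a diagonal gel, in which proteins are separated first and reduced afterwards.

Here the treated lane has the same total as the untreated and reduced lanes. Everything lost from the monomer position is accounted for higher up, so there is no missing signal for hidden monomer to explain.

Action: Use ordinary densitometry.

1. Subtract local background from both bands.
2. Divide the upper band by the sum of the upper and monomer bands, which gives about 60% here. Do not halve the upper signal, because the aim is to count subunits.
3. Repeat with independent cultures and give the spread.

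Report that approximately 60% of the enzyme migrates as a DTT-sensitive species of dimer size. Mass alone does not exclude a partner of similar size.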